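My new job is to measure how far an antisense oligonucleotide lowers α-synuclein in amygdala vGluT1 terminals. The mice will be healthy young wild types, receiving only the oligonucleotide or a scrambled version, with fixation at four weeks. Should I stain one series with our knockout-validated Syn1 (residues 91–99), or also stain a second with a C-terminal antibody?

I'd be judging amount from a single epitope, which fails if that epitope becomes harder to reach in one group. An antibody can leave the centre of a huntingtin clump dark although another stains it, probably because the first one's site is less available there. Likewise, in fibril-seeded brain, aggregation may hide Syn1's site and exaggerate depletion, so C-terminal confirmation matters.

But that requires aggregates, and these healthy mice receive nothing to seed them. A simple knockdown just reduces how much protein is made.

One Syn1 series will do. I'll segment on vGluT1, subtract background, average within each mouse, and report the percentage fall in intensity against the scrambled controls.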